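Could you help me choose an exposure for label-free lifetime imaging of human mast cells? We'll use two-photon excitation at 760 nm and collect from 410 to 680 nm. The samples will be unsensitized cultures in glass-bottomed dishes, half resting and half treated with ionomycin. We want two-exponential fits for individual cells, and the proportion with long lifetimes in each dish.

You'll be counting two kinds of cell with one setting, so I first asked whether either could fall below detection. A limit chosen for the conspicuous kind removes mostly the other, which distorts the proportion.

That is a real risk when culture settings are taken into living dermis. There the brightness order reverses, for unknown reasons, and long-lifetime cells are about 2.5 to 2.7 times dimmer than short-lifetime ones. Someone relying on cultures would budget for the wrong group.

Your measurements, however, will all be made in unsensitized cultures, where the familiar order holds. Resting cells, which have long lifetimes, are about 1.4 times brighter than ionomycin-activated cells.

So set up in the ordinary way. Take a pilot image of an ionomycin dish at your working power, and multiply its exposure by the photons your fit requires divided by the photons obtained. Use that exposure for both conditions.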